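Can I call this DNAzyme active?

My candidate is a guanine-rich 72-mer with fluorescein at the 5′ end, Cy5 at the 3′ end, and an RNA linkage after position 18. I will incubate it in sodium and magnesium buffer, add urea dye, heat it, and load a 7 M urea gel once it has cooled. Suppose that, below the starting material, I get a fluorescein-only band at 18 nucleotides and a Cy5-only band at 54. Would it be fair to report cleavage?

Yes, that would be cleavage.

There is a situation in which a fast band misleads. Some guanine-rich DNA strands fold when a salty sample cools after heating, and they remain folded in 7 M urea. They then travel as though they were shorter, sometimes right at the expected product position. With just one label, or a general stain, you could mistake such a band for a fragment. You would then need to desalt, heat at 90 °C for five minutes, load immediately, and look for both pieces.

Your design already looks for both pieces, because the dyes sit on opposite sides of the RNA linkage. Folding can change how fast a molecule moves, but it cannot send its two ends to different places in the gel. An intact, folded 72-mer would show fluorescein and Cy5 in the same band. You describe the dyes in separate bands, at the two sizes the cut predicts, adding up to the parent length.

Run the gel as planned, scan both channels, and report that pattern as cleavage.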